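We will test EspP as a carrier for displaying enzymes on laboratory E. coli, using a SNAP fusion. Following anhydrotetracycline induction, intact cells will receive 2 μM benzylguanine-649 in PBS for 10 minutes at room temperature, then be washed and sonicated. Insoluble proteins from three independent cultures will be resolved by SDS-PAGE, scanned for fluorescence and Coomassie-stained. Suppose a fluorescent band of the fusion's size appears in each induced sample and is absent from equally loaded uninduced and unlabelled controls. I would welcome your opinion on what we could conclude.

SNAP labels itself covalently only when folded, so an induction-dependent fluorescent band of the expected size indicates active fusion protein. The insoluble fraction contains both membranes and inclusion bodies, so the evidence for location comes from labelling the cells while intact.

The main question is therefore whether the dye could reach SNAP inside the cell. Benzylguanine-649 is a charged, sulfonated substrate of roughly 1 kDa, above the approximately 600 Da limit for ready passage through porins. Reaching the cytoplasm would also require crossing the inner membrane. Ten minutes at 2 μM in PBS is unlikely to deliver enough to produce a clear band. Damaged cells could admit dye, but they would need to be numerous, or surface display very poor, to dominate the signal, and nothing described suggests that.

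Leftover dye could also label internal SNAP after sonication. However, each wash dilutes free substrate by roughly fiftyfold, so two or three leave around a nanomolar or less, and misfolded protein in inclusion bodies would react poorly anyway. This contribution should be small.

Native EspP also cleaves off its passenger after export, which could release SNAP from the cell. A display construct would ordinarily lack or disable that cleavage, and recovery of labelled protein at the full fusion size is consistent with the passenger remaining attached.

The reasonable conclusion is that EspP displays folded, active SNAP on the surface of these cells after induction, which justifies trying it with other enzymes. The gel does not establish what fraction of the fusion is exported or whether every cell displays it, and each new enzyme will need its own activity test. Loss of the band after protease treatment of intact cells would provide independent confirmation, while flow cytometry would show how evenly display is distributed.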